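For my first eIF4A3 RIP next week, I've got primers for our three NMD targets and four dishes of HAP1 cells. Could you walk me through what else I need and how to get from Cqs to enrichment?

You need an IP-validated eIF4A3 antibody, matched IgG, protein A/G beads, RNase and protease inhibitors, TRIzol, glycogen, DNase, and random-primed RT and qPCR reagents. Add primers for a spliced positive such as GAPDH and two intronless comparisons such as SF3B5 and a histone mRNA.

Treat this as a pilot, with three independent cultures to follow. Assuming 10 cm dishes, pool them in 1 ml of cold 20 mM Tris pH 7.5, 150 mM NaCl, 2 mM magnesium chloride and 0.5% NP-40 with inhibitors. Clear the lysate, allow 450 µl per IP, and save 45 µl as input. Rotate with 5 µg antibody on 30 µl beads for two hours at 4 °C, then wash five times. Keep a tenth for a western, which tells you whether the IP worked. Extract, DNase-treat and reverse-transcribe equal volumes, including no-RT controls.

Subtract 3.32 from the input Cq to correct for taking 10%. Percent input is then 100 × 2^(adjusted input Cq − IP Cq). An input Cq of 23.32 and IP Cq of 25 give 3.1%. An IgG Cq of 30 for the same amplicon gives 0.098%, so enrichment is 32-fold.

Targets will usually exceed the intronless mRNAs too, but keep IgG as your background: eIF4A3 can bind these weakly, so dividing by them can understate enrichment. This isn't seen with every transcript or protocol, so check each against its own IgG value.

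If your NMD targets are barely detectable, try 100 µg/ml cycloheximide for three hours, remembering that it also increases EJC retention.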